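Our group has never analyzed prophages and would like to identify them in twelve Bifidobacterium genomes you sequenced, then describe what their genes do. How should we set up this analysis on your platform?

I'd find the prophages with geNomad and annotate them with Pharokka. I can't access your sequencing results or platform from here, so ask your provider what it hosts, or use Galaxy Europe in a browser.

1. Get assembled FASTA files and check their quality, since fragmented assemblies split prophages.
2. Run geNomad with default settings, using the PHASTEST website as a second opinion.
3. Estimate completeness with CheckV, then inspect the boundaries for an integrase and flanking repeats, often at a tRNA gene.
4. Annotate the extracted regions with Pharokka, then Phold, checking important genes with HHpred. Even strong matches can inherit a wrong family name, so also check any normally single role that appears twice in one prophage, and relabel only when structure and neighboring genes agree.
5. Group genes by function and compare prophages with clinker.

Try one genome first. Expect remnants and many genes of unknown function, and remember that showing a prophage is active takes an induction experiment.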